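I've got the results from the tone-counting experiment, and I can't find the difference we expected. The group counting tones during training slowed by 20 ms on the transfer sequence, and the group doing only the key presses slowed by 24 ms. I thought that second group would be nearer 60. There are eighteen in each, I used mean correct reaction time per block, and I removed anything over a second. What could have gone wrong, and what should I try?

My best bet is that the design is giving a weak measure of sequence learning in both groups, since the surprise is your low single-task cost. First plot reaction time by sequence cycle around the switch, and put a confidence interval on the group difference. Then I'd consider these causes, in order.

1. The transfer block may be long enough for people to learn the new sequence, so its mean hides a large early cost. Rescore the first 24 trials against the last 24 trained ones. If the cost starts high and fades, use short, unannounced probes next time.

2. The sequences may be too similar. Count their shared runs of three positions, and compare shared with changed transitions. If only the changed ones are slow, choose sequences matched for position and pair frequencies but with different triplets.

3. Training may have been too light. This fits if the single-task cost is small even on early, changed transitions. Try 600 to 1,000 trials with a response-to-target interval of around 200 to 250 ms, or copy the protocol behind your 60 ms expectation.

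4. The one-second cutoff may be trimming real responses, particularly in transfer blocks and during counting. Check the percentage lost per group and block, then rerun with medians and no cutoff. This is the quickest check, though unlikely to explain the single-task result unless those people were slow.

5. The estimate may be noisy. If individual costs have a standard deviation of 35 ms, your group difference is uncertain by about 24 ms either way.

Check also that people really counted accurately, and whether the tones stopped at transfer, because dropping them speeds responses and masks the cost. Ideally, give both groups a tone-free trained block before testing them without tones.

I'd pilot the revised single-task condition in about ten people before repeating the comparison. If that gives a healthy cost and the counting group still matches it, counting may simply have little effect on learning in your task.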